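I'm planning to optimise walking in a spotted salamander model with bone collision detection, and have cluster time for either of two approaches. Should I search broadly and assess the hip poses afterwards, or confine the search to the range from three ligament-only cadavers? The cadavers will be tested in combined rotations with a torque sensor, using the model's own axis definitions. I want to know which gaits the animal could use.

Best answer: Most people would ask whether the two sets of angles are comparable, but your shared axes take care of that.

What concerns me is turning a measurement from very few individuals into a wall. The largest value in a small sample often falls short of what the next individual reaches, and a search can never reveal solutions that it was forbidden to visit.

With three cadavers, a fourth animal has a one-in-four chance of exceeding a given maximum, even without bias. Confine your optimiser to those hips and it may return a shortened stride, or none, and you would blame the animal's anatomy for a restriction that you imposed.

Search broadly. Dissected joints don't set a ceiling for living ones: a salamander's everyday walk can take the hip some 20° past the cadaver extension maximum, and the cadavers' own maxima can span over 40°. The evidence is sparse. Individual anatomy and cautious loading are both possible explanations.

Reject poses that need interpenetration or disarticulation, or lie far beyond plausible variation. For the remainder, measure the distance to the nearest cadaver pose and set it against the differences among specimens. Report which gaits pass under measured limits and which under widened ones, then judge the contenders against whole strides recorded in live animals wherever you can.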